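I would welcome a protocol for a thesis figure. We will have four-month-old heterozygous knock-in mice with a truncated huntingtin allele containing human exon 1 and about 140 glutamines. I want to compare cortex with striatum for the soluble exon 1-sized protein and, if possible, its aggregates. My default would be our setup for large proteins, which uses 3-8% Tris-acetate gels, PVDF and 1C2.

The signals on such a blot come from two pools. A soluble N-terminal piece, roughly as long as exon 1, enters the gel and forms one band, while aggregated protein stays in the stacking region. What you see then depends chiefly on the antibody. In truncated 140Q brain, mEM48 reports both pools, but 1C2 misses the soluble piece even though it carries the expansion. The piece might take a shape that hides the repeat, but that remains a hypothesis.

Here is how I would make your figure.

1. Collect both regions at four months, as intended, and include wild-type littermates. Waiting will cost you soluble signal in striatum as aggregation advances.
2. Sonicate each sample in RIPA buffer and load equal protein without spinning out the insoluble material.
3. Move to a 4-12% Tris-glycine gel, which handles both pools. Your band should fall at about 50 kDa there. On your Tris-acetate gels it can run at 85-100 kDa, so do not carry a size expectation from one system to the other.
4. Add R6/2 lysate with a repeat close to yours as the exon 1 reference. Dilute it so that its stronger signal does not swamp adjacent lanes.
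5. Keep the top of the gel and transfer to nitrocellulose. PVDF may suit your large proteins yet lose this one.
6. Incubate with mEM48 at 1:50, and adjust if your stock proves stronger or weaker.

Labs do not all obtain the same result, so before using the full sample set, run one knock-in, one wild type and the reference in duplicate, comparing mEM48 with 1C2. The correct band lines up with the reference and is missing from the littermate, which distinguishes it from mouse IgG heavy chain. Then compare cortex and striatum on a single mEM48 blot, with the stacking region shown in the figure.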